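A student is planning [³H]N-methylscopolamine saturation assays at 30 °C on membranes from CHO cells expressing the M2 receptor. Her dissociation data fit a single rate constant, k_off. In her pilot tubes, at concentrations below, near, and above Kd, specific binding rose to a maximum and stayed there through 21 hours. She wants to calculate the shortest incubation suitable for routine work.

Timing from dissociation fails when binding overshoots, apparently because sites slowly lose affinity. Digitonin-solubilized M2 from Sf9 cells does this at 30 °C, peaking near 20 minutes and settling lower from 9 to 21 hours, so it requires about 15 hours. Her binding never declines, so ordinary kinetics apply.

At constant free ligand L, dB/dt = k_on·L·(Bmax − B) − k_off·B. Integration gives B(t) = B_eq·[1 − exp(−(k_on·L + k_off)·t)]. The approach rate is at least k_off, so five half-lives achieve about 97% of equilibrium or better. She should incubate for 5·ln(2)/k_off.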